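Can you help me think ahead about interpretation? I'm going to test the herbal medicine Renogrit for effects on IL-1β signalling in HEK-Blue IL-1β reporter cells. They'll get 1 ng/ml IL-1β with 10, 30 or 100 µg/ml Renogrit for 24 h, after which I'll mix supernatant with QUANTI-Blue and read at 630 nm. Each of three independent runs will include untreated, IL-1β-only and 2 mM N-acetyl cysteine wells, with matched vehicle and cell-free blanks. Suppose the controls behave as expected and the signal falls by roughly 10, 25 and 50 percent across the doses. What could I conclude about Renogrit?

Let's work backwards from the colour, which reports secreted alkaline phosphatase activity. Our cell-free blanks cover the extract's own absorbance, but its polyphenols could also inhibit the enzyme. With the usual tenfold dilution into QUANTI-Blue, we would need half the activity blocked by at most 10 µg/ml of crude extract, after a day among serum proteins that bind polyphenols. That seems unlikely, and spiking Renogrit into IL-1β-only supernatant would check it.

We could also have fewer working cells. To explain the whole effect, we would need to lose roughly half their secretory capacity within a day. If individual phenolics make up roughly 1% of the powder or less, we are adding a few micromolar of each at most, so killing on that scale is not my first expectation. Still, none of our controls measures it, so we should inspect the monolayers and run an ATP assay on the washed cells.

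We could conclude that Renogrit dose-dependently lowers IL-1β-induced reporter output, by about half at 100 µg/ml. The likeliest reading is modest dampening of the NF-κB/AP-1 response, which we can claim provided viability holds. We would not yet know which step is affected, whether it is specific to IL-1β, or whether it happens in patients.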